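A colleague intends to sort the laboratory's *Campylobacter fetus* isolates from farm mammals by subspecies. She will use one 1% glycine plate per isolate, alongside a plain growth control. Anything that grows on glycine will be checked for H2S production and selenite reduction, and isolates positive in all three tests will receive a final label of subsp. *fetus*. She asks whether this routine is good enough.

The routine cannot support final labels. Subspecies *venerealis*, including biovar intermedius, can grow at 1%, although the evidence is too sparse to say how widespread that is. Her two supporting tests offer no protection against intermedius, which, like *fetus*, is nearly always positive in both.

The most useful change is to confirm bovine reproductive isolates, and any other consequential ones, genetically. ISCfe1 indicates *venerealis*, with occasional exceptions, and genome phylogeny resolves conflicting results.

For isolates that can only be tested biochemically, she should first challenge her cutoff with several genotyped strains of each subspecies, particularly intermedius. These go on her own medium in duplicate at 0, 1.0, 1.1, 1.2 and 1.5% glycine, with uniform inocula and a blinded reader. Demanding growth above 1.1% for *fetus* is a sensible first attempt, though not a demonstrated improvement. She should adopt whichever boundary separates the controls. Overlapping limits or inconsistent duplicates call for an undetermined result and genetic typing.

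She should proceed with those changes and label every unconfirmed isolate presumptive.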